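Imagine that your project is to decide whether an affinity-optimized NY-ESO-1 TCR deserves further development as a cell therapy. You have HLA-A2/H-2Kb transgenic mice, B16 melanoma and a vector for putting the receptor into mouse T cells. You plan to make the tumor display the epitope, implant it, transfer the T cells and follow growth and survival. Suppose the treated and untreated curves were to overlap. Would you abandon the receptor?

You shouldn't, until you know the T cells could see that tumor. Most of you would display the epitope with a single-chain trimer, meaning peptide, beta-2 microglobulin and heavy chain in one polypeptide. And you would copy a familiar version, with mouse β2m and either Y84A or a disulfide trap. Put either on B16, with this hybrid and this epitope, and you get no response from T cells that have no trouble killing peptide-pulsed cells. We don't know why. But you can see how it could sink a good receptor.

So here is what you build. Start with the human β2m leader. Then comes your epitope, then fifteen residues of glycine-serine linker with no cysteine, then mature human β2m, then twenty more residues of glycine-serine, and finally the heavy chain anchored in the membrane. Its first two domains are HLA-A2, and its third is H-2Kb, for mouse CD8 to grip. Counting along the mature chain, leave tyrosine 84 alone and make H74L. Take that whole design together.

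Now stain for human β2m. That tells you the molecule is on the surface, and you still have to ask the T cells about recognition. Give them a matched trimer with an irrelevant epitope as a control. If you're comparing receptors, bring along one that barely binds, because even weak receptors can react a little to this trimer.

What if you see no killing? Take B16 with the untethered hybrid, and pulse with ten micromolar NY-ESO-1 peptide, the C9A form, which avoids unwanted disulfides. Run them beside your trimer cells, both pretreated with interferon gamma, with the same T cells at two per target. Specific killing of just the pulsed cells sends you back to your construct.

And in mice? B16 carrying this design grows normally in these transgenics without preconditioning, and T cells with an affinity-optimized TCR slow its growth and extend survival. So establish recognition in a dish, and then implant.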